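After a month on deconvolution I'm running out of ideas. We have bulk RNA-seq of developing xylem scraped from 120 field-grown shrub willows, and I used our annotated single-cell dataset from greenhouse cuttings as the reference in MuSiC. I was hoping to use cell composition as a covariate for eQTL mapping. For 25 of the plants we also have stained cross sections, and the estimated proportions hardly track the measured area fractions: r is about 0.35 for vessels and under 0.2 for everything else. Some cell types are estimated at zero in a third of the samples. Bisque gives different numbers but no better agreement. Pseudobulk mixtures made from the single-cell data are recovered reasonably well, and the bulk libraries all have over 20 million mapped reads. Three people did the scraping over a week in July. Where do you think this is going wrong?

My best bet is reference mismatch. Greenhouse cells, presumably protoplasts, carry digestion responses and underrepresent lignifying cells, which pseudobulk tests can't reveal. Drop digestion-responsive genes, merge similar clusters into vessels, fibers and rays, and keep markers that covary in the bulk. Merging should also reduce the zeros.

Your benchmark may also mislead, since area includes dead cells and empty lumens. Recount cells in just the living zone that was scraped.

Scraping depth is the third suspect, and the quickest to check. Plot bulk principal components and phloem and cell death markers by person and day, and include both as covariates if they separate.

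If agreement stays poor after that, map with PEER factors or expression principal components. They usually absorb composition well enough for cis eQTLs, though they can remove trans hotspots.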